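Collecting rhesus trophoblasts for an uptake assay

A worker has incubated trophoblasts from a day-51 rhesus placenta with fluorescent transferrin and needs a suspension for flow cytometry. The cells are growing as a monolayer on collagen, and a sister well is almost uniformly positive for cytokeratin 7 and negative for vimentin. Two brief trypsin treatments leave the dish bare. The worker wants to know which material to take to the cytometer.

What successive trypsin harvests contain depends on what is still left to be released. When the starting material is minced early rhesus villi, many useful trophoblasts can remain in the fragments after three mild digests. The first harvests may then be rich in cells bearing both cytokeratin 7 and vimentin, and it pays to continue digesting and collect the later rounds separately.

Here the starting material is an already characterized monolayer, and the dish is empty after two treatments. There is no tissue from which a later population could emerge. Both harvests should be used, as in any routine collection.

Stop the trypsin promptly with medium containing 10% serum, combine the two suspensions, and pellet gently. Wash and resuspend the cells in cold cytometry buffer, strain out clumps, and count them. Add a viability dye and measure fluorescence in live single cells against an unlabelled control harvested in the same way. Further rounds would add nothing, and discarding the first harvest would simply lose much of the sample.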